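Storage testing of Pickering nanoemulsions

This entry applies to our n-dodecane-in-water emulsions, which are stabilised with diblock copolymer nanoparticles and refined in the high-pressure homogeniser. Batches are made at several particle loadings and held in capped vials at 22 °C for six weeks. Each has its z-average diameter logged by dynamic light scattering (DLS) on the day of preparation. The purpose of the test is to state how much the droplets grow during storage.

1. Run analytical centrifugation on day zero and every week, in replicate. Do not substitute a repeat z-average. Dodecane undergoes Ostwald ripening, and the z-average can barely shift while the distribution widens or splits in two. The reason is unresolved, but centrifugation resolves sizes better because it separates them before detection.

2. Begin with 1% v/v droplets in 2 mm cells, raising the speed in steps from 500 to 4000 rpm. Keep your settings fixed so that the weeks are comparable.

3. Obtain each diameter from d = √[18ηv/(Δρa)], using creaming velocity v, aqueous viscosity η, density difference Δρ and centrifugal acceleration a. Take 0.75 g/cm³ for the droplets. This omits the denser shell and biases absolute values, but serves for tracking change.

4. Superimpose the volume-weighted cumulative curves, and base your verdict on them. Log the mean, the distribution's standard deviation and any coarse tail or second mode, because width can be more sensitive to ageing than the mean. Set each difference against replicate scatter to avoid reporting noise.

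5. Review DLS polydispersity and inspect a drop by optical microscopy. A clear rise, or newly visible large droplets, gives independent support.

6. Age a matching squalane emulsion. Squalane is far less soluble and should hardly change at room temperature, which helps identify ripening as the cause.

7. Watch high-loading batches and any that got warm, since both tend to coarsen faster. Do not rely on a steady adsorbed fraction, as nearly all the particles can stay adsorbed while droplets grow.

8. If the centrifuge is unavailable, report initial and final polydispersities. With only z-averages, record coarsening as undetermined. No correction factor exists, and the evidence is too narrow to say that every flat reading conceals growth.

9. For an initial rate, follow a fresh, diluted sample by DLS for two to three hours and take the slope of radius cubed against time. Never project it over weeks, because it describes only early ripening.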